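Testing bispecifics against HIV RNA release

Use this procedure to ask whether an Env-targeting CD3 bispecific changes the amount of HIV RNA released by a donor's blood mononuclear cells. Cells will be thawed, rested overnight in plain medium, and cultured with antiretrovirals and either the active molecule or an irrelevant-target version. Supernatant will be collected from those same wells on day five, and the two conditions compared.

1. Confirm the culture history. When cells are pretreated with indolactam and later re-stimulated, the pretreatment alone lowers the readout in some donors, so those assays need vehicle and agonist-only arms. These cells go straight from plain medium to bispecific. No agonist has shifted their baseline, and two arms suffice.

2. Plate equal numbers of viable cells in replicate wells, because infected cells are rare and unevenly sampled.

3. Add both bispecifics at the same concentration in the same buffer, so that target recognition is the intended difference between wells.

4. Harvest equal volumes on day five and assay each donor's samples in one run to limit batch variation.

5. Apply the usual quantification limit. Unstimulated cells often release little RNA, and two undetectable values cannot give a ratio.

6. Calculate the active-to-control ratio and its confidence interval for each donor with measurable RNA. Report that direct comparison as the bispecific's effect on RNA release.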